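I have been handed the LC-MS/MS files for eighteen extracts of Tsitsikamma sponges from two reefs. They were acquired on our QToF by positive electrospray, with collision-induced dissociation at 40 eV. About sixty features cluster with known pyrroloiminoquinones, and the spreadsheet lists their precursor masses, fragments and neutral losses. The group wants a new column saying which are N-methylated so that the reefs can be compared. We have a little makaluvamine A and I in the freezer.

Above all, I need to base each call on an extra CH₂ (14.0157 Da) in both the precursor and the fragments that keep the core. Sorting the neutral losses for •CH₃ (15.0235 Da) or CH₄ (16.0313 Da) would inflate my count. Makaluvamine I has no methyl group and still loses both, apparently because the core rearranges. The departing formula is the same either way, so a narrower mass window cannot help.

To set up the comparison, I will measure our mass bias on known compounds and then assign precursor formulas.

Next I will sort by class, so that each feature is compared with the right parent. Losses of HCN and CH₃NO suggest unbranched makaluvamines, while CO losses from similarly small compounds suggest damirones. Fragments at m/z 249–251 point to discorhabdins, and one near 211.04 points to tsitsikammamines.

Then I can look for the shift. The protonated makaluvamine core moves from 188.0818 to 202.0975, and a tsitsikammamine fragment moves from about 145.03 to 159.05. I must add 77.9105 Da per retained bromine and ask whether an extra carbon could be O-methyl, S-methyl or leftover side chain. Unmethylated makaluvamine D, for instance, keeps one side-chain carbon in its m/z 201 fragment.

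I will enter "putative N-methyl" where formula and shifted fragments agree, or where an N-methyl reference spectrum matches. Equivalent evidence for a methyl-free structure earns "putatively unmethylated", even with methyl loss. Everything else stays unassigned. That may include many discorhabdins, which have no established N-methyl marker, and putative 16,17-dehydro tsitsikammamines, which lack these markers.

This is not a validated classifier, so I will run our A (N-methyl) and I (methyl-free) under the same settings and confirm that it separates them. Two standards cannot justify a methyl-loss intensity cutoff, which would need several of each kind separating cleanly within a class. Locating any methyl will take NMR or a standard with matching retention time and spectrum.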